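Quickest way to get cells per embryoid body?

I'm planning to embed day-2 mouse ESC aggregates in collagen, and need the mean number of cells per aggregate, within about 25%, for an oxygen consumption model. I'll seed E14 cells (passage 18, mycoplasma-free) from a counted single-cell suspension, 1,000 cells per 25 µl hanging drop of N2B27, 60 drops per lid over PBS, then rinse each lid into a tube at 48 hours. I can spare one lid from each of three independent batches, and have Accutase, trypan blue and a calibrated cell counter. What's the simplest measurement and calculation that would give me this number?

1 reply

The seeding number won't get you within 25%, because a few hours' difference in doubling time, plus early death in N2B27, changes the 48-hour yield considerably. Dissociating a pooled lid is the natural shortcut, so consider what could distort either the cell total or the number you divide it by.

Having enough cells is no concern. A lid starts with 60,000 and should hold a few hundred thousand by day 2, which is comfortably countable in about half a millilitre. Dissociation should also be manageable, since aggregates this young have little matrix and usually come apart in warm Accutase with gentle pipetting. Dead cells don't consume oxygen, and trypan blue excludes them, while the few killed by brief handling should fit within your tolerance.

The denominator is less secure. Dividing by 60 gives cells per drop, which equals cells per aggregate only if every drop makes exactly one and all of them reach the tube. In serum-free drops, cells can form several separate clumps, and rinsing can leave aggregates on the lid or in the tip. If a drop averages one and a half aggregates, you would overestimate by 50%, whereas recovering only 42 of 60 would put you 30% low. Three batches could agree nicely while sharing either bias, and your model depends on the size of the bodies you actually embed.

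So rinse each spare lid as usual, tip the harvest into a small non-adherent dish, and count the aggregates under a low-power microscope as you collect them into a tube, taking the same kinds you would embed. Let them settle, remove the medium, and digest in Accutase at 37°C for five to ten minutes. Pipette to single cells, bring to a known volume and count with trypan blue. Multiply viable concentration by volume, allowing for the dye dilution, and divide by the number of aggregates collected. Average the three batch values, which will very likely land within the accuracy you need.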